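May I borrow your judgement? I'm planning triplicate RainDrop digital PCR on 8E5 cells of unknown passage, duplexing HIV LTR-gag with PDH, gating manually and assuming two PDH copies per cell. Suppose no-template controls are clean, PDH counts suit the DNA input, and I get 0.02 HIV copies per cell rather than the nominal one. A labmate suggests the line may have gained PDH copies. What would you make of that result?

Normalising to a reference gene works best in material such as primary blood cells, where the genome is diploid and stable. Using 8E5 as a standard further assumes that every cell retains its single provirus. A transformed line of unknown passage guarantees neither property, so each needs weighing against the fiftyfold shortfall.

Extra PDH copies would inflate the inferred cell number, and aneuploidy is plausible in this leukaemia-derived line. However, turning one HIV copy per cell into 0.02 would require about 100 PDH copies per cell. Amplification on that scale would give far too many PDH counts for the DNA input, which is contrary to the observation. Whole-genome doubling could escape that check, but even four PDH copies would only correct the result to 0.04.

The HIV assay could also undercount through poor amplification or misplaced gates. Yet it would have to miss 98% of targets while PDH performed normally in the same droplets. The 8E5 provirus is a well-characterised subtype B sequence, and endpoint counting tolerates moderate inefficiency, so this is unlikely if the positive cluster is distinct.

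The weak assumption is retention of the provirus. The cells do not need it, and 8E5 cultures are known to lose HIV DNA during passage. Its reverse transcriptase defect prevents reinfection of cells that have lost it, and a modest growth advantage lets those cells take over.

The likeliest reading is that the measurement is substantially correct and only about 2% of this stock still carries the assayed proviral sequence. PDH gain cannot explain it. The stock should not be used as a one-copy-per-cell calibrator, since that would overstate HIV DNA in qPCR samples about fiftyfold. An authenticated, low-passage stock should be obtained and checked by the same duplex, and any results calibrated against the present DNA should be revisited.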